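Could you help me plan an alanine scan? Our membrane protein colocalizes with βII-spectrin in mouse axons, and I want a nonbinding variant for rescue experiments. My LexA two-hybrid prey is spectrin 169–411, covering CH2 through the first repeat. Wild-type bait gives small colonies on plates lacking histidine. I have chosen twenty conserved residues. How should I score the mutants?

Rebuild the prey before scoring anything. Although you removed CH1, the first helix of CH2 can still suppress binding, leaving too little signal to distinguish mild mutations from severe ones. Clone 185–411, which deliberately starts inside CH2, beyond that helix. Compare it with 169–411 against wild-type bait across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. Check expression, and test empty bait and an equivalently cut paralogue for stickiness. If the shorter prey is stronger and specific, rank your mutants against it by the highest concentration they tolerate.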